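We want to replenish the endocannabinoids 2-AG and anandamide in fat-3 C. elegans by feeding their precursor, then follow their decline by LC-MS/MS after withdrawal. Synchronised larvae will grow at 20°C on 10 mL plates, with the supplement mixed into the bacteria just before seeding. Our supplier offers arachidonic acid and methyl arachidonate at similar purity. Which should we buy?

Best answer: Your precursor has to travel into something before any conversion can happen. When that journey is slow, product yield reflects access more than the capacity to make product. Cellulose analysts meet this when coarse powders release too little glucose after the customary hour in acid, probably because it hasn't soaked through the dense particles.

For you, the converting enzymes lie behind the worm's membranes. If little precursor crosses, your starting levels will be low, leaving hardly any decline to follow. You might even decide that the mutants cannot make these compounds from dietary lipid.

Buy the methyl ester. Feeding it restores both endocannabinoids, which are otherwise undetectable in fat-3 worms. At 50 µM it also reduces dauer formation in daf-7;fat-3 animals, where the free acid does not. Easier membrane passage is the likely but unproven reason, and the acid's disadvantage for your readout is an inference, which a side-by-side feeding would test.

Prepare a 31.9 mg/mL stock in ethanol, which is 100 mM, and mix 5 µL into each plate's bacteria. That gives 50 µM over the agar, whereas calculating over a 200 µL lawn would underdose fiftyfold. Before starting withdrawal, confirm both products in washed worms against ethanol-fed controls.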